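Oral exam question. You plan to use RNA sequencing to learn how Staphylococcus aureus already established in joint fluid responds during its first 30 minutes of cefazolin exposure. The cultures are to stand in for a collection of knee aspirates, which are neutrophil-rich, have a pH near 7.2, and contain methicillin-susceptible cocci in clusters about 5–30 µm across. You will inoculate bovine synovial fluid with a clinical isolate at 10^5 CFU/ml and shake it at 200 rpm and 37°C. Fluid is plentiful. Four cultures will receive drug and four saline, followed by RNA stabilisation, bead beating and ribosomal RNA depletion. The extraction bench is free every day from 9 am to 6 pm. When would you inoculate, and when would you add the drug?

The aspirates give me a target, which is cocci adapted to joint fluid and living in clusters about 5–30 µm across. The interval before dosing largely decides whether my cultures resemble them.

The convenient schedule is to inoculate in the evening and treat the next morning. However, staphylococci bind fibrinogen and other synovial components, and clusters can keep enlarging through growth and collision. After sixteen hours, I would risk having visible clumps in depleted fluid, though labs report mixed results on how quickly clusters reach a given size. Cefazolin acts on cells that are building wall, so a longer wait could weaken the very response I want to measure.

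At the other extreme, dosing within minutes would catch mostly scattered cells still adjusting to the transfer. Around four hours should allow a lag, a few divisions and the formation of small clusters. The patients' infections are older than that, but matching their age in a closed flask would not reproduce their state.

The price of dosing early is low biomass. If the cultures reach a million cells per millilitre, though, 100 ml supplies about a hundred million, which should be enough for a library. Fluid is plentiful, so I can get my yield from volume.

The missing neutrophils limit how far the results apply to patients, but no schedule will restore them. Drug penetration should be adequate in clusters this small, and thirty minutes should allow a cell wall stress response before extensive lysis. The saline cultures account for handling and continued growth. Acidity deserves more attention, because shaken fluid loses carbon dioxide and can drift alkaline.

I would inoculate eight 100 ml cultures at 9 am, add drug or saline at 1 pm and stabilise at 1.30 pm, leaving the afternoon for extraction. My two precautions would be to buffer the fluid near pH 7.2 and to confirm cluster size by microscopy in one rehearsal. I am fairly confident that a same-day culture is the better match, but only moderately sure of the exact hour, since clumping varies with the isolate and the fluid.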